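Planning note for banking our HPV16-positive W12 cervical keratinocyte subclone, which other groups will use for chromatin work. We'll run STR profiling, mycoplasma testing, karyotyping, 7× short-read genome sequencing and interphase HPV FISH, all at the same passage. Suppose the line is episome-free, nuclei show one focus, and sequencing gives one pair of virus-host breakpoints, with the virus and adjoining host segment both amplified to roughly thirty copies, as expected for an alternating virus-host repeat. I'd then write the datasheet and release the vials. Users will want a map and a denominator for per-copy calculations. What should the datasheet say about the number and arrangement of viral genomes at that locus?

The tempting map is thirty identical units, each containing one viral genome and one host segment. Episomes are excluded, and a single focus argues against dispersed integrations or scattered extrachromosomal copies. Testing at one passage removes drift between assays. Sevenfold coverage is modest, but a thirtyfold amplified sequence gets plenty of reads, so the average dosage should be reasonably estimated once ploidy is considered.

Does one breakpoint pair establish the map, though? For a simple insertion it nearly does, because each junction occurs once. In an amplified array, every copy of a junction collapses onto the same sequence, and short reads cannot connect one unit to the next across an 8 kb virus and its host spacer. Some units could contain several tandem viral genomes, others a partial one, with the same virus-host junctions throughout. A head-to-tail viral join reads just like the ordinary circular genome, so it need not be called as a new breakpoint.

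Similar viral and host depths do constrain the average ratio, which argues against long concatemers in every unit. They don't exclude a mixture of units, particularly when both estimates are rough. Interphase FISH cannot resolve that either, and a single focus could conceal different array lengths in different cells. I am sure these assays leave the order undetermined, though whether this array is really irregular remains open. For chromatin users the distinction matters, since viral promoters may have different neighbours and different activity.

Must all the copies even belong to this array? A separate head-to-tail array of virus alone would have just two host junctions, however long it was. At 7×, each would get only three or four reads at best and could go uncalled, while the amplified junctions stood out. If that array were nearby or faint, FISH would still show one focus.

So what would we know? We would have an approximate total and good evidence that an alternating array exists. Matching depths suggest that it holds most copies, but two rough estimates can agree with several copies left over. That it holds all thirty is a guess, and if the guess is wrong, users would get too large a denominator for the locus and credit it with chromatin signal from elsewhere.

I would release the vials with this wording: "This passage carries approximately thirty HPV16 genome equivalents per cell in total. The data support an alternating virus-host array at the mapped locus but do not exclude additional virus-only tandem arrays. The count at that locus is undetermined and may be lower than the total. Viral chromatin signals are averages over all copies."

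A denominator for the locus itself should wait until fiber-FISH with viral and flanking probes and a single-cutter Southern blot have divided the copies between arrangements.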